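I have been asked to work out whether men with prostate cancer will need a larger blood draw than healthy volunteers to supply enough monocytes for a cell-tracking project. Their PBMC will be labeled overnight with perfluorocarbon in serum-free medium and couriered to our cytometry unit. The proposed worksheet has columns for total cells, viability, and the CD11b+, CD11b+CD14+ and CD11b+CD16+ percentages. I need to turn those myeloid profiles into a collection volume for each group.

Each percentage will come from cells that survived the night, came out of the flask, made the journey and still displayed the marker. My collection volumes need an actual number of monocytes, and labeling can make those percentages a poor guide to it.

With one emulsion at least, 20 hours at 5 mg/mL followed by transport leaves human PBMC with about a tenth of the CD11b+CD14+ fraction of unlabeled cultures. That happens in cells from some healthy people and some prostate cancer patients, so neither group is a safe reference. Viability stays much the same and won't warn me. The other two myeloid columns won't help, because they rise or fall with the donor.

If the monocytes are really gone, unlabeled frequencies would make me draw far too little blood. If they have only lost CD14, labeled frequencies would make me draw far too much.

I will therefore split every donor's sample into labeled and unlabeled cultures, with one harvest procedure and one courier box. Before recruitment opens, I'll run a single pair with counting beads and stains for viability, CD45, CD11b, CD14, HLA-DR and CD64. I'll count live HLA-DR+ CD64+ monocytes first and inspect CD14 afterward.

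For that run, I'll assume the labeled CD11b+CD14+ fraction is 0.05 times the unlabeled one. If the baseline were 8%, then 1,000 events would require 1,000/0.004, or 250,000 live CD45+ singlets. That buys precision, though the cells still bright for CD14 may be atypical.

Should the monocyte counts match, I'll confirm this in donors from both groups and gate without CD14 if it is faint. Should the labeled count be lower, I'll work from that yield, and recount after pooling in a cold EDTA flask rinse to learn whether it helps at all.

I am adding a column for live labeled-culture monocytes per mL of blood drawn, and I will divide the required dose by that figure to set each group's volume.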